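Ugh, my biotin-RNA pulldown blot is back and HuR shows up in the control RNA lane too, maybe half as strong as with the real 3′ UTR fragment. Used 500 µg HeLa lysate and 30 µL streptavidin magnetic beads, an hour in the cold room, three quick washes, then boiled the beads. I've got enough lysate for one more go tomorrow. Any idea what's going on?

Most likely it's nonspecific binding that three quick washes didn't remove. HuR is abundant and sticks to many RNAs, so your twofold preference may well be real binding over a high background. These are the causes I'd consider, in order:

- The conditions are too gentle. If you had no competitor, add yeast tRNA at 100 µg/mL during binding. Then do five cold washes of five minutes each, using 1 mL of buffer with 300 mM KCl or NaCl and 0.1% NP-40.
- The control RNA contains a HuR site. Check it tonight for U-rich or AU-rich stretches, especially if it's the antisense, where runs of A become runs of U. Washing won't fix that, so borrow a U-poor RNA of similar length if you can, and use equal moles.
- HuR is sticking to the beads, and boiling releases it all. Block them with BSA and tRNA, preclear the lysate on bare beads for 30 minutes, and move to a fresh tube at the last wash.

Tomorrow I'd split the lysate equally between target RNA, control RNA and beads alone, keeping 5% as input. HuR usually blots well enough that 150 µg per pulldown will do, with the beads scaled down to match. Bind for an hour as before, with tRNA and RNase inhibitor. Then halve each sample and wash one half at 150 mM salt and the other at 300 mM, so your last lysate isn't riding on one condition. Freeze the unbound fractions, since the one from beads alone could serve for another attempt.

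A band with beads alone points to bead background. If that lane is clean and the control persists, HuR is binding the control RNA itself, and the best replacement is your own fragment with its U-rich sites mutated.

Meanwhile, look at a shorter exposure of today's blot. If the target band was saturated, your enrichment is already better than it looks.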